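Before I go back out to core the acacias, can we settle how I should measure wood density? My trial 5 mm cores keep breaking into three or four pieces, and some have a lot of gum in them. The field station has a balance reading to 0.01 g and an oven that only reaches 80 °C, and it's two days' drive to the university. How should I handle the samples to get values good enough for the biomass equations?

Measure basic density (oven-dry mass divided by green volume), taking volume by water displacement at the station and finishing the drying at the university. Broken cores are fine for this, and your balance is adequate, since a 10 cm core weighs over a gram dry.

Seal all the pieces from each core in a labelled straw and measure them that day. Remove the bark, tare a small beaker of water on the balance, and hold each blotted piece just under the surface on a fine needle, clear of the sides. The reading in grams is its volume in cm³. Sum the pieces for each core.

Scrape off surface gum and recore if you hit a large pocket, but leave gum within the wood, as it is part of the biomass. Avoid long soaking, which dissolves it.

Dry at 80 °C to constant mass, usually two or three days, and weigh as soon as the cores have cooled in a sealed jar with silica gel. This leaves perhaps 1 to 3% water, so later redry about 20 at 103 °C and correct the rest by that ratio.

Aim for five to ten trees per species, coring bark to pith and away from wounds. A sharp, waxed borer reduces breakage. If a species still crumbles, use wedges from freshly cut stems.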